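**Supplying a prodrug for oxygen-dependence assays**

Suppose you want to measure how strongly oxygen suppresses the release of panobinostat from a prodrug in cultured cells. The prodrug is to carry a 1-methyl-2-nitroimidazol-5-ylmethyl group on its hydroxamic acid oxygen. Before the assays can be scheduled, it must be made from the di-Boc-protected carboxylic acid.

The assay schedule depends on the order of assembly. Coupling the acid to a ready-masked alkoxyamine may fail, because the nitroimidazole reagent is unstable in practice. Form the protected hydroxamic acid first, using carbonyldiimidazole and then hydroxylamine hydrochloride. Deprotonate it with sodium hydride (1.5 equivalents) in dry DMF at −5 °C, add the chloromethyl nitroimidazole (1.1 equivalents, a hazardous alkylator), and stir for 18 hours at room temperature. Keep batches small and unheated, since this mixture can run away. Budget for about 70–85% in the alkylation, confirm oxygen attachment by carbon NMR, and deprotect.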